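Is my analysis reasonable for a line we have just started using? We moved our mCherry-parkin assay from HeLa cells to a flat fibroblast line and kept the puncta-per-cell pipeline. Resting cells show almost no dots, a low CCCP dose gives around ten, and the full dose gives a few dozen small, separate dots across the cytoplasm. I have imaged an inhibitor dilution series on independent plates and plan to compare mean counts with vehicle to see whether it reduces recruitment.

A count follows recruitment when recruiting more protein creates more separate objects. That link breaks in cells that collect their parkin into one or two large clumps, because an inhibitor can make a clump smaller and fainter without removing it. Such cells need total punctum area and punctum-to-cytoplasm intensity as their main readouts.

Your fibroblasts make dozens of distinct dots, and the weaker stimulus gives an intermediate number. Partial recruitment therefore already shows up in your score, so go ahead with counting.

Overlay the detected objects on a few images to confirm that the pipeline outlines them properly. Average the counts per cell within each well, then compare each inhibitor dose with the stimulated vehicle wells on the same plate, treating independent plates as your replicates. As usual, look at wells given inhibitor without CCCP and watch for cell loss. A dose-dependent drop in counts in otherwise healthy wells supports reduced recruitment at your imaging time. A later time point would help you tell whether the compound merely delays it.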